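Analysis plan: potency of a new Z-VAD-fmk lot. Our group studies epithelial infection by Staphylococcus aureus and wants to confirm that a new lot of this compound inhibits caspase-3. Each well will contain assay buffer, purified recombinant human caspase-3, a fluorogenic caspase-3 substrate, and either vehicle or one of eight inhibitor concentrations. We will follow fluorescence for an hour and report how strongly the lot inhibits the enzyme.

The target of Z-VAD-fmk is in doubt when a sample holds more than one protease it could block. That applies to epithelial cells infected with S. aureus, because the bacterial protease staphopain A hastens their death and, in purified form, is inhibited by the drug. Protection of such cells shows only that their death is Z-VAD-fmk-sensitive. Our wells contain purified caspase-3 and no other protease, so slower substrate cleavage means caspase-3 inhibition. The standard analysis applies.

1. Prepare triplicate wells for vehicle and each inhibitor concentration, keeping the final DMSO concentration equal. Include matching blanks without enzyme.

2. Preincubate the enzyme with inhibitor or vehicle for 30 minutes at the assay temperature. Keep this interval identical across the plate, because inhibition is irreversible and apparent potency increases with contact time.

3. Add the same amount of substrate to every well and read fluorescence each minute at the supplier's recommended wavelengths.

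4. Subtract the blanks and confirm that the vehicle signal rises steadily. Fit a slope to the early, approximately linear part of each trace, using one time window throughout.

5. Calculate percent inhibition as 100 × (1 − slope with inhibitor / mean slope with vehicle).

6. Fit a four-parameter logistic curve against log concentration to estimate the IC50. If the concentrations do not cover both plateaus, adjust the range and rerun the plate.

7. Repeat with fresh dilutions on three separate days. Report the IC50 and its confidence interval together with the preincubation time, temperature, and enzyme and substrate concentrations.

We will report a concentration-dependent fall in cleavage rate as inhibition of caspase-3 by the new lot, with no additional experiment to identify the target.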